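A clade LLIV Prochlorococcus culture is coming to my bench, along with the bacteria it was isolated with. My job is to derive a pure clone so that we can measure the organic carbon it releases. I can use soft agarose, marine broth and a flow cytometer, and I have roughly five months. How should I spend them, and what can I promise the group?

Simply picking from pour plates could use up weeks and leave the bacteria with my clone. I'll try spotting on a filter over live helpers.

First I'll passage during exponential growth until heterotrophs are under 50%, ideally under 10%. The base is 0.3% low-melting-point seawater agarose with Pro99, 1 mM fresh sulfite and 6 mM bicarbonate, seeded at 35°C with 100,000 Henriciella/mL. On a 0.2 µm polyethersulfone filter I'll thoroughly dry twelve 10 µL spots at 125 cyanobacteria/mL, with denser spots and a pour plate as separate controls. After four to six weeks, I'll screen dilute-spot colonies by broth and cytometry and replate contaminated ones.

Is success certain? No. LLIV is the one Prochlorococcus clade for which clean clones by this route are established, but my strain could still fail. Nor has the method been shown to beat pour plating or liquid dilution.

If only the controls grow, I'll try a helper from the original culture, an unproven remedy. If that fails, or nothing grows, I'll move to liquid dilution.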